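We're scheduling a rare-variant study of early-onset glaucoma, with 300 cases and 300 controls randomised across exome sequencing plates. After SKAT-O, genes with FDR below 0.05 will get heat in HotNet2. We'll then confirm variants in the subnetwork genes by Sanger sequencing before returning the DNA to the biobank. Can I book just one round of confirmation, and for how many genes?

Plate effects are the usual worry, but randomising cases and controls keeps those from systematically tracking disease.

Your booking depends more on the pass-or-fail test that comes ahead of the corroborating evidence. Such tests lose real cases that give weak signals, and nobody looks at them again. In drug-site mapping, accepting only sites where the drug blocks a labelling probe can discard a genuine pocket, possibly because the probe binds more tightly.

For you, the discarded pockets are causal genes with too few carriers to reach significance among 600 people. Their connections could support them, but diffusion won't supply enough heat if they start cold. You would book too little sequencing and return the DNA with good candidates unchecked. You might also lose your slot, since HotNet2 may not run on fewer than 20 genes.

One round is reasonable if you fix the input now. Think of HotNet2 as sifting a short ranked list. Heat network genes with q < 0.5 at −log p, leaving the rest at zero. When fewer than 20 pass, which is the usual outcome, use the top 20 whatever their significance. Local FDR inflections give unstable lists, and taking 50 or 100 can make false leads the majority. Reserve capacity for about 20 genes, and order primers once that list has been filtered.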